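Why can two techniques make the same mistake? In fruit flies, RNA interference and somatic CRISPR may both cause sickness although inherited loss of the gene is harmless. Possibly their separate side effects converge on one unspecific symptom, making the gene look essential.

In mouse tissue, two antibodies against different parts of a repeat protein may both detect nothing, although denatured extracts contain it. Its shape possibly conceals it from both. Each pair has a common vulnerability.

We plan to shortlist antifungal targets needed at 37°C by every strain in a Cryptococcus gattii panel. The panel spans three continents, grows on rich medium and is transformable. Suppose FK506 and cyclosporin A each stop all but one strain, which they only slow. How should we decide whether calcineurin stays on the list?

The exception rests on paired tests that could fail together, in which case agreement adds little.

| Part | Flies | Mice | Fungus |
|---|---|---|---|
| Paired tests | Two gene disruptions | Two stains | Two inhibitors |
| Vulnerability | Unspecific symptom | Target access | Inhibition inside cells |
| False verdict | Essential | Absent | Dispensable |
| Independent test | Inherited null | Denatured extract | Deletion |

Trusting the drugs could therefore cost us a good target.

Inhibitors with different binding proteins can both understate a tolerant strain's dependence, so expect deletion to be more severe.

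- Make two independent catalytic-subunit deletions in each background, including the tolerant one.
- Compare mutants with untreated parents in fivefold spot dilutions, after 48 hours at 24°C and 37°C.
- Do not drop calcineurin because a mutant grows on agar, since that advantage may disappear in liquid. Decide after triplicate shaken growth curves at both temperatures, lasting up to 96 hours.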